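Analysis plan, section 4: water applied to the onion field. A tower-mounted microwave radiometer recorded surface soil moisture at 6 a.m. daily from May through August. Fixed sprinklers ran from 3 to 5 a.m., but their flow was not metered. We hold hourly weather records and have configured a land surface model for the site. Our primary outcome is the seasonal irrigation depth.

We will simulate every candidate amount within the sprinklers' actual hours. Pulses can keep modeled soil wetter on average, beyond any sampling-time effect, than equal water applied continuously. Since 0.01 cm³/cm³ can shift estimates by 20% or more, constant application could inflate our total by about half despite excellent correlation.

Findings differ between labs, so we will check locally. We will run both schedules with equal water, vary the total to obtain S = Δmoisture/Δirrigation, and report (pulsed − continuous mean 6 a.m. moisture)/S as the approximate error that constant application would cause.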